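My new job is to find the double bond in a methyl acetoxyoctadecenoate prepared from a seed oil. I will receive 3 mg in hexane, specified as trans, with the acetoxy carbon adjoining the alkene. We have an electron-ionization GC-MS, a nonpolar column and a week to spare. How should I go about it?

I will need to mark one group chemically while another sits beside it. A marking reaction can involve both, and then I would be identifying something of my own making. I remember that hot thiolate, intended just to demethylate a biaryl's two sulfurs, can remove one altogether and give a deceptively plausible ring compound.

My obvious reagent is dimethyl disulfide with iodine, and the piece liable to depart is the acetate. I could mistake the products for two original isomers.

At room temperature, allylic acetates give mainly two isomeric mono(methylthio) alkenes, with tris(methylthio) products minor even after four days. Free alcohols mostly add normally, but acid hydrolysis leaves them chiefly as thioethers too.

So I will treat one portion for four days and look for mass 342. Fragments at 86 plus the mass of each flanking chain will locate the three-carbon allylic unit. I will hydrogenate another portion over Adams' catalyst and locate the oxygen by alpha cleavage. The original double bond joins the unit's other two carbons.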